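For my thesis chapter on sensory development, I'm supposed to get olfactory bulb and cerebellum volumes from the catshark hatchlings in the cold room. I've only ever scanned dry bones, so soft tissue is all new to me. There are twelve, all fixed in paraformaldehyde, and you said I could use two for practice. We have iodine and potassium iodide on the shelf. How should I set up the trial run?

I'd stain both in buffered iodine, using the first to find the timing and the second to confirm it and check shrinkage, the main threat to your volumes.

1. Remove both eye lenses through small cuts at the corneal margin, leaving the eye cups in place. Lenses absorb enough iodine to cast streaks across nearby tissue.
2. Rinse in PBS overnight.
3. Dissolve 2 g potassium iodide in a little water, add 1 g iodine, and make up to 100 mL with phosphate buffer (0.1 M final, pH 7.2). Buffering limits shrinkage.
4. Rock in at least 20 specimen volumes in the dark, replacing the solution when it pales.
5. Preview every two days until the brain's centre is bright, allowing one to two weeks. Track brain width too, and halve the concentration if it drops.
6. Mount in 1% agarose and scan at about 70 kV with 0.5 mm aluminium and 10 µm voxels.

Segment both structures before committing the other ten, then treat them all identically.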